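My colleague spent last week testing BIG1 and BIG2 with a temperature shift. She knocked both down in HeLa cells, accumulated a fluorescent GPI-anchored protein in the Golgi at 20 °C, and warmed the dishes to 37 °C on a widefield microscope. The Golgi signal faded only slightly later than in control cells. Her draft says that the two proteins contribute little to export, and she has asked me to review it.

The usual approach equates fading with working export machinery, but microtubule-dependent tubules can drain apparently unsorted cargo when BIG1/2 are lost. She should compare knockdown and control with and without 10 µM nocodazole, applied four hours before warming and kept on, verifying that controls still export. A larger knockdown-to-control ratio of exit time constants in nocodazole would suggest a bypass, without quantifying normal traffic. She should expect a delay, since knockdown may leave residual protein. Before writing "little", she should also check whether normally separate cargoes share tubules when microtubules are intact.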